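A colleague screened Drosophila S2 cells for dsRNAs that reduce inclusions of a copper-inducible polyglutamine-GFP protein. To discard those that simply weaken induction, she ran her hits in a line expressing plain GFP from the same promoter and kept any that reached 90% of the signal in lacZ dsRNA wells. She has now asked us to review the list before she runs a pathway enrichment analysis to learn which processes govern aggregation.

First, compare the lacZ dsRNA with untreated cells and a second, unrelated control dsRNA, all induced identically. Measure GFP per cell in independent experiments, and estimate each control's ratio to untreated cells with a confidence interval.

Her filter assumes that lacZ is neutral, but even one short match to a host transcript may lower expression. If lacZ gives a fraction c of the neutral signal, her cutoff admits losses up to 1 − 0.9c, or 37% if c were 0.7. Genes needed for transgene expression could then appear as an enriched aggregation pathway. Evidence on how often this happens is thin, so the comparison must decide.

If all three conditions agree well within 10%, her list stands. If both dsRNAs are equally low, she should suspect a general treatment effect and keep a dose-matched baseline. If lacZ alone is low, she should multiply each hit-to-lacZ ratio by c, filter again, and retest the survivors against a validated control in both lines. Enrichment should wait for that list.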